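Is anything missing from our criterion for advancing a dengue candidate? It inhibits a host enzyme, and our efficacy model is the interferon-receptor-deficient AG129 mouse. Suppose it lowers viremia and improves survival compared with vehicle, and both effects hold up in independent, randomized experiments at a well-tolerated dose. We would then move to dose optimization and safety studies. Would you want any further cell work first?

Your criterion requires a benefit in AG129 mice themselves, which settles the usual concern about this model. That concern arises when a host-directed drug fails there. Trifluoperazine, for example, inhibits dengue in wild-type macrophages but not AG129 macrophages, so comparing cells from both strains matters before rejecting such a compound.

A drug that reproducibly lowers viremia and improves survival plainly works in the deficient strain, and that comparison would not alter your decision. If the candidate meets your criterion, proceed to dose optimization and safety studies.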